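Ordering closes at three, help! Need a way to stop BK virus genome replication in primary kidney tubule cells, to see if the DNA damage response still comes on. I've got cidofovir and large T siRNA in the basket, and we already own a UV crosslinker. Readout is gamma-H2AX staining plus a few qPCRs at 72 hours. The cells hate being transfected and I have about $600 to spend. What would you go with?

Keep the cidofovir, drop the siRNA, and use UV-inactivated virus as a free second arm. Transfection will stress your cells, and large T can trigger damage signaling itself, so knocking it down wouldn't isolate replication.

1. Add cidofovir after the two-hour adsorption. About 40 µg/mL (roughly 140 µM) strongly reduces BK DNA replication in these cells while largely sparing initial large T expression. Try 20, 40 and 80 if you have enough cells.
2. Include uninfected cells at every dose. Cidofovir can raise gamma-H2AX itself, so you need that baseline.
3. Irradiate virus in a thin layer, on ice with the lid off, and use the lowest dose that abolishes large T staining. This tests whether incoming particles suffice, since UV also stops early expression.
4. Confirm the block by comparing viral DNA at about 24 and 72 hours, normalized to a cellular gene. Expect some residual replication.

Put the siRNA money toward an SV40 large T antibody that cross-reacts with BK, such as PAb416, if you don't have one. It's a mouse antibody, so pair it with rabbit anti-gamma-H2AX and score large T-positive cells. If their signal drops to the drug-only baseline, that supports replication dependence. Compare cells with similar large T intensity, since fewer genomes also means less large T by 72 hours.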